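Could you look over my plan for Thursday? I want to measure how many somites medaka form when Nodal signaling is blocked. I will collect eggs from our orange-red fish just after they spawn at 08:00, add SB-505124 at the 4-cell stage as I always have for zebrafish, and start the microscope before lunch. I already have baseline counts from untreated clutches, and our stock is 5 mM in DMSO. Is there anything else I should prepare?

Please move the dosing to the afternoon. Unlike zebrafish, medaka exposed before the blastula stage are liable to fall apart, which would leave you nothing to count.

Keep the separated eggs, chorions on, in drug-free medium at 28 °C. Between 14:00 and 16:00, pick those that have visibly reached stages 10–11. Treat them promptly, because by gastrulation Nodal will have acted. Use just 7.5 µM, which is 1.5 µL of your stock per mL, and do not wash it out. Match the DMSO in sibling wells.

Take frames every 5 minutes until about 05:00 on Saturday, and count somites from late segmentation onward. You should see whole embryos with somite loss, badly malformed nervous systems and often a single eye. Tally any that break up on their own line, never as "zero somites."

This schedule has little testing behind it across strains, so try several start stages against several doses on spare clutches. Keep the stage that preserves survival and the lowest dose that gives consistent defects.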